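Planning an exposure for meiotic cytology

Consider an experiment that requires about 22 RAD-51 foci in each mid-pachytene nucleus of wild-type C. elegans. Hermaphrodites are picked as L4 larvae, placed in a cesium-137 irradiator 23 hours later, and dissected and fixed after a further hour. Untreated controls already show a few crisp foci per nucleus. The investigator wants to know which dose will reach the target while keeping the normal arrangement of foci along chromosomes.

Begin near 24 Gy, calculated from the focus-based rule dose ≈ (target − 5) / 0.7. The rule covers about 10 to 30 Gy, over which totals rise from roughly a dozen to 25. Dividing the target by the conventional 2 to 2.3 breaks per Gy would suggest only 10 or 11 Gy. That falls well short, because induced foci number about a third of predicted breaks. The reason is unknown, so foci should never be reported as breaks.

Agreement among laboratories is uneven, and the rule needs a local test. Expose worms to 0, 10, 20, 30 and 45 Gy, and examine six or more gonads per dose across two biological replicates. Count non-apoptotic mid-pachytene nuclei's foci in deconvolved stacks spaced at 0.2 micrometers, converting tracks to counts by dividing their length by the mean focus diameter. Interpolate the working dose and repeat it independently.

Up to 30 Gy, about four fifths of foci should remain in the outer thirds of traced axes. Doses of 60 Gy or more erase that bias and would defeat this experiment's purpose.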